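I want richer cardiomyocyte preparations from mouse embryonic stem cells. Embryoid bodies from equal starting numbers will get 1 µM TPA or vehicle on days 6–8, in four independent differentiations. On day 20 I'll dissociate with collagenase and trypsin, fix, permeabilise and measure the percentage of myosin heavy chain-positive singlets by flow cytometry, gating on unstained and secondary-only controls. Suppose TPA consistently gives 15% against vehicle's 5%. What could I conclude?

Your assay measures the fraction of recovered single cells that contain myosin heavy chain. Assuming the antibody recognises the cardiac or sarcomeric form, that is a standard measure of cardiomyocyte content. Singlet gating limits errors from clumps, the controls set the background, and both arms go through the same dissociation and staining. A ten-point gap that recurs in four independent differentiations is well beyond ordinary counting or gating noise. You are also measuring twelve days after treatment ends, so it reflects a lasting change in the cultures.

A percentage can rise because there are more cardiomyocytes or because there are fewer other cells. For the second route to explain everything, a culture with 5 cardiomyocytes and 95 other cells would have to end up with the same 5 and only about 28 others, a reduction of roughly 70%. That would matter if you were claiming that TPA generates more cardiomyocytes per embryoid body. Your aim, however, is a richer preparation, and richness is exactly the proportion you are measuring. Either route gives a suspension in which about one cell in seven is a cardiomyocyte, compared with one in twenty, so the distinction does not alter your answer.

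For reporting, treat each differentiation as one paired comparison. Show all four vehicle and TPA pairs, and give the mean difference or fold enrichment with its confidence interval. The number of differentiations is your sample size, however many events you collect from each.

You could conclude that 1 µM TPA on days 6–8 reproducibly enriches day-20 preparations about threefold for myosin heavy chain-positive cardiomyocytes, from 5% to 15%. They are still mixed populations, but the treatment achieves the enrichment you wanted and is worth adopting for this line and protocol.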